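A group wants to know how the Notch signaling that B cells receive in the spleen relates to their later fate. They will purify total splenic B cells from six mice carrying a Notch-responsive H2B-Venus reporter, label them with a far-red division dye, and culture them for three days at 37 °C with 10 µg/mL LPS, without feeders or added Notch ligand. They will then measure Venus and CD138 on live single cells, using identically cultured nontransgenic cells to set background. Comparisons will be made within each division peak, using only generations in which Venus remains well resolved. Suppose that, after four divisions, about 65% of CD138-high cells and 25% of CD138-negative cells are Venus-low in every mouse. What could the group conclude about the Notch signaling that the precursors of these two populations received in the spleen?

H2B-Venus is long-lived, so fluorescence acquired in the spleen can persist into culture. Reading it as a record of earlier signaling, however, requires that the two populations have gained and lost it equally since isolation. The design handles the most obvious inequality, because cells in the same division peak have undergone the same dilution. Nontransgenic controls and the restriction to resolved generations make autofluorescence a small concern, and agreement across six mice makes chance unlikely.

Is the Venus present on day three actually inherited? Four divisions leave about a sixteenth of the starting protein, so even modest new synthesis could dominate the measurement. Omitting feeders and ligand reduces Notch stimulation without switching off the transgene. Activated B cells cluster and may present ligand to one another, and basal reporter transcription can change with activation. Meanwhile, cells becoming CD138-high extensively remodel their chromatin and shut down much of the B cell expression program. Reporter production and histone turnover cannot be assumed to remain equal through that transition.

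Two precursors with identical splenic histories could therefore divide four times, with one continuing to make Venus while the other differentiates and stops. The second would more often be Venus-low, producing the proposed 65% against 25% in every mouse. Fate would have determined the reporter level, although the result would invite the reverse interpretation. There is a biological reason for caution as well. Marginal zone B cells depend on Notch2 and form plasmablasts especially readily with LPS, so in total splenic B cells, strong prior signaling might be expected to favor the CD138-high population.

The group could confidently conclude that CD138-high cells are more often Venus-low at the same division number in these cultures. They could not conclude that their precursors received less Notch signaling in the spleen, or that the precursors differed at all. A real difference remains possible, and testing it requires sorting freshly isolated cells by Venus level, within the follicular and marginal zone subsets, and then comparing their fates in separate cultures.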